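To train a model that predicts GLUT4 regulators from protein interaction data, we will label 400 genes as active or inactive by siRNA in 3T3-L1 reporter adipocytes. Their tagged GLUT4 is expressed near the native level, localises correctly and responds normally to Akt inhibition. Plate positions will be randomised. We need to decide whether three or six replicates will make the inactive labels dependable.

Review: Either number assumes that the thing measured follows the thing of interest under a manipulation absent from its validation. Where that assumption fails, repetition only gives a more precise measurement of the wrong quantity. Here, a tag vetted with an inhibitor must label gene knockdowns. True regulators could be confidently marked inactive, and the model would learn those mistakes.

For reasons not yet understood, a reporter can look this healthy and still show little of the effect that depletion has on endogenous GLUT4. That isn't established for every construct, so test yours before budgeting replicates.

Silence about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45, in reporter and parental adipocytes, and confirm similar depletion. Measure surface GLUT4 and endogenous transferrin receptor in each, relative to non-targeting controls, then regress reporter-line responses on parental responses.

If the GLUT4 slope approaches one with only replicate scatter, use that variance to choose your replication. If both cargoes give flat slopes, investigate transfection and noise. If only GLUT4 does, generate the labels in parental cells. In any case, confirm the most consequential inactive labels in cells without the reporter.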